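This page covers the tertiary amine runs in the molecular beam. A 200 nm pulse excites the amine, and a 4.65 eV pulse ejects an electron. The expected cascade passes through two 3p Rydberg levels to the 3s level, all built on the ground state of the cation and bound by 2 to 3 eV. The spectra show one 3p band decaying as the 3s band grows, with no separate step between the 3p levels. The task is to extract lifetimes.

Ionization tends to remove the excited electron while leaving the hole where it was. An intermediate with a deep hole may therefore need more energy than the probe supplies, and it can hold population for picoseconds without giving a band.

1. Establish which cation state each level correlates with, because this sets the energy needed for detection. Every level here shares the ground cation core, and the scheme contains no triplet with a different hole.
2. Subtract each binding energy from the probe energy, since a negative or marginal remainder would warn of a blind spot. The remainders are about 1.6 to 2.6 eV, so all the levels are comfortably accessible.
3. Proceed with the standard fit of sequential kinetics convolved with the instrument response. Check that the 3p decay matches the 3s rise, which supports population transfer.
4. Quote a combined 3p lifetime, because rapid conversion or overlapping bands can reasonably account for the unresolved step. There is no energetic reason to arrange a harder probe or an absorption experiment.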